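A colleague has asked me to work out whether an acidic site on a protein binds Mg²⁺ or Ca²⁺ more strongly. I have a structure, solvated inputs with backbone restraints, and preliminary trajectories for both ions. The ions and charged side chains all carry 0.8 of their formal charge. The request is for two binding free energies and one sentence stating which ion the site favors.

I need to calibrate each ion separately against acetate before comparing anything. Leaving both at 0.8 can underbind Ca²⁺ and hand Mg²⁺ a spurious advantage near 3 kJ/mol, however well I sample. The likely reason is that calcium retains more charge when oxygen coordinates it.

I'll begin at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, give each binding partner its ion's factor, and keep everything neutral.

Dehydration is slow, so my well-tempered metadynamics must bias water coordination as well as the distance to each carboxyl carbon. I'll set the switching radius to give six waters around bulk Mg²⁺ and seven around Ca²⁺.

From the reweighted bound and unbound populations, Pb and Pu, I'll calculate

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

Here Vu is the accessible unbound volume, and log₁₀γ ≈ −0.52z²√I for charge z at low ionic strength I. I'll count ion–carbon distances under 0.4 nm as bound, then move that boundary, since experiments may also count solvent-shared pairs.

My experimental targets are −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺. If either ion misses, I'll change its factor and repeat. Their ion–oxygen distances should stay close to 0.21 and 0.23 nm, respectively.

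Only then will I rerun the protein. I can't patch the old numbers residue by residue, because the bias needn't be additive. With the backbone restrained, I also need a second conformation, as a slightly wider site can cost Mg²⁺ several kJ/mol.

My report will put the protein's selectivity beside acetate's and credit the site only for a clear excess. I'll say that 0.85 is an acetate fit without validation against protein affinities, and that different ligands, water or ion parameters need fresh calibration. If the margin is only 1–2 kJ/mol, my sentence will say that the preference is unresolved.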